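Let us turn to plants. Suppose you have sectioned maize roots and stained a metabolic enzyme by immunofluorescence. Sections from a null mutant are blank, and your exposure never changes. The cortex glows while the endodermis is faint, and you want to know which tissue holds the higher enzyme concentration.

Your mutant establishes specificity, but the endodermis might simply expose less of the epitope, in every root you cut. So co-stain with an antibody from another host, ideally against another epitope. Subtract background and calculate the cortex-to-endodermis ratio for each antibody, plant by plant. Believe the ranking if both ratios point the same way and differ little compared with the effect. If they conflict, don't average them. Seek independent evidence, such as mass spectrometry of sorted cells. We don't know how common this trouble is, so until you check, say only "less intensely labeled with this antibody."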